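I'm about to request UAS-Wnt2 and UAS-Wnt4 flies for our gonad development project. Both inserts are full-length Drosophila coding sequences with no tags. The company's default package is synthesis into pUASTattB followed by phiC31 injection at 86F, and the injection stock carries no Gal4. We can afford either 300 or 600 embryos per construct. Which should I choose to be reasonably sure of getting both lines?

Choose 300, and replace the default vector with an attB UAS backbone whose cassette sits between two gypsy insulators. Supply it yourself if necessary.

Even driverless animals can die from untagged Wnt2 or Wnt4 in pUASTattB, as with Wg, Wnt6 and Wnt10. Background hsp70 transcription is the suspected reason. Insulation can recover lines when doubling the order, lowering the DNA concentration or turning down the incubator would not.

This isn't universal, since labs report both failure and success with Wg. Request larval, pupal and adult counts against a harmless construct before buying more injections.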